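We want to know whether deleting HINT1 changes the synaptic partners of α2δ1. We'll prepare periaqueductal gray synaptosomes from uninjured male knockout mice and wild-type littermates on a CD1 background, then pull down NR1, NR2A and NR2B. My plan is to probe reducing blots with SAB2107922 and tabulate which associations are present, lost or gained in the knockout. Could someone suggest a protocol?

Each band in a co-IP arises in two stages: the bait brings down the partner, and the blotting antibody detects it. A failure at either stage leaves an empty lane. SAB2107922 recognizes internal residues 527–576, and in your wild-type tissue it shows α2δ1 with NR2A while largely missing what comes down with NR1 and NR2B. Your baseline would look falsely NR2A-specific even with excellent inputs, and you would judge every gain or loss against it.

The essential change is to probe all precipitates from both genotypes with Sigma C5105, against α2 N-terminal residues 1–15.

1. Suspend roughly 800 µg of synaptosomal protein in 2 mL of 50 mM Tris-HCl (pH 7.5), 50 mM NaCl and 1% NP-40, adding protease and phosphatase inhibitors.
2. Working at 4 °C, give two 10-second sonications and solubilize overnight.
3. Precipitate each subunit, with control IgG in parallel for each genotype.
4. Elute at 100 °C for 10 minutes in reducing 2× Laemmli buffer. Use 12% gels and 0.2 µm PVDF.
5. Probe with C5105 for α2 at about 150 kDa. HPA008621 can confirm the result by detecting the much smaller δ1 chain.

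Should SAB2107922 give a different pattern, adjust the loads until the N-terminal bands are equal and unsaturated, then probe with the internal and δ1 antibodies. Internal bands that now match mean you can load more or simply use C5105. A remaining gap with δ1 present means you should score from the N-terminal and δ1 bands. Missing δ1 means you should verify the N-terminal band before accepting that association. If you can't do this rerun, go by N-terminal signal above IgG.

Build your table from the C5105 blots, and mark an association as lost or gained only when that antibody shows the change.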